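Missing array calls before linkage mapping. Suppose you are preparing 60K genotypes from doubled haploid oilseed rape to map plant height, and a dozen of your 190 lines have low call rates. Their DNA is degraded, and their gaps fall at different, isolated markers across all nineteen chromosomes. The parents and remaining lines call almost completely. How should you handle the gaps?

Missing calls deserve scoring in their own right when adjacent markers fail together in one parent and roughly half the lines. That pattern can mark a C segment replaced by its A homoeologue, even with a clean SNP inside it.

Here the gaps follow poor DNA and form no shared block, so treat them as ordinary technical failures. Extract fresh DNA and regenotype the twelve lines if you need them. Otherwise, remove those samples, apply your usual marker call-rate filter, and build the map.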